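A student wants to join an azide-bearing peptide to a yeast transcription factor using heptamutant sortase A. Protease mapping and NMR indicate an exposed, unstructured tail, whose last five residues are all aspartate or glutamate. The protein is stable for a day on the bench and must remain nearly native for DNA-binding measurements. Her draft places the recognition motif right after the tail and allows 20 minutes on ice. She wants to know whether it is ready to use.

**1. What is the most important change to her design?**

She should put one glycine between the tail and the motif, keeping the usual glycine that follows the motif. An exposed tail looks like an easy substrate, but neighboring acidic residues can leave ligation unfinished after hours. Being unstructured is therefore insufficient reason to omit a spacer.

**2. Will her incubation then be long enough?**

It probably will not. With one glycine and plentiful peptide, she should allow about four hours at room temperature. Ten residues of glycine and serine can bring that down to roughly half an hour, but her stable protein can wait, and she values its native sequence.

**3. How can she tell whether the redesign works?**

Few proteins support this guidance, so she should pilot her actual peptide concentration, collecting intact mass spectra every 30 minutes for four hours. Conversion is the deconvoluted product area divided by the summed product, substrate and hydrolysis areas, each including its solvent adducts. She should stop at the plateau and check DNA binding against unmodified protein.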